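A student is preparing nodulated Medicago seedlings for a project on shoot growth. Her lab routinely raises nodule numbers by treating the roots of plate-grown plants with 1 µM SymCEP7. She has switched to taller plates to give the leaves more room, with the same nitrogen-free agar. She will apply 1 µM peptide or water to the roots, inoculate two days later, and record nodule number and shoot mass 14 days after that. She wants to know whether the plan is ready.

**Question 1. When does a familiar SymCEP7 dose become misleading?**

It misleads when a concentration chosen for roots is put directly on the shoot. The endodermis holds back most root-applied peptide, so shoot dosing probably delivers far more to the receptor, CRA2, in the shoot vasculature. On Medicago petioles, 10 pM to 10 nM promotes nodulation, 100 nM has no detectable effect, and 1 µM gives fewer, later nodules.

**Question 2. Does this student need a different concentration?**

No, because she still applies the peptide to the roots. Giving the leaves more room and weighing the shoots do not change how it enters. About 1 µM remains appropriate, whereas 10 nM on roots would be ineffective.

**Question 3. How should she proceed, and what should she expect?**

She should follow her plan. Her two-day lead allows the roughly 48 hours that peptide needs to reach the root vasculature. She can use about 24 plants per treatment, compare peptide with water, and repeat the experiment independently. She should expect more nodules on treated plants.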